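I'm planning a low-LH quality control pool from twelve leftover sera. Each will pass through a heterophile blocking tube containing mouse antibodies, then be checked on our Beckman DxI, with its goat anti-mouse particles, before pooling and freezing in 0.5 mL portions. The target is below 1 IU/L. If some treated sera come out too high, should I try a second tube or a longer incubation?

Both options give you more of a treatment whose active ingredient your assay can bind. When a clean-up reagent can interact with the detection system, a disappointing result may be its own doing, so intensifying it is no dependable cure. Here the mouse blocker probably interacts with the particles. You could discard perfectly good low sera, or build an artifact into months of quality control.

Go back to untreated portions instead. These tubes can themselves lift Beckman LH, unpredictably and by 2- to 40-fold in a minority of sera, even as the rest look unaffected. Save some of each serum beforehand, and run any high one, treated and untreated, on both the DxI and a Roche Cobas. An increase seen only on the DxI points to the tube. Make your pool from untreated sera that read low on both instruments.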